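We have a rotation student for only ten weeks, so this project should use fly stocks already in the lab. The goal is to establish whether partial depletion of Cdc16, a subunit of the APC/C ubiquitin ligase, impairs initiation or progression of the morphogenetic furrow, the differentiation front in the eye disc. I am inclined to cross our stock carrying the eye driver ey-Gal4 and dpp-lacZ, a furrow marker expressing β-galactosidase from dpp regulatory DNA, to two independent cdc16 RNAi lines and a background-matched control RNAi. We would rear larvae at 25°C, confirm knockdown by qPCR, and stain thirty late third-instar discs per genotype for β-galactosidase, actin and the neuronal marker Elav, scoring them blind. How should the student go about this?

Two independent RNAi lines make a shared off-target effect unlikely, and thirty discs scored blind should reveal a substantial defect, so neither specificity nor numbers troubles me. What about growth? The APC/C drives exit from mitosis, and ey-Gal4 acts well before the furrow starts, so depletion may shrink the disc and delay differentiation indirectly. That limits claims about mechanism, but it would still be impairment, and actin and Elav already show disc size alongside the number of ommatidial rows.

Is the marker just a bystander? Dpp itself promotes furrow initiation and progression. Some dpp-lacZ lines are separate transgenes, whereas others are insertions in the dpp locus that can reduce its function, and I cannot tell which this is. Even a separate transgene can disturb its insertion site. One copy might be harmless in a healthy disc yet matter in one already short of cells.

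Wouldn't the control RNAi catch that? It shows what the marker stock does without knockdown. Both cdc16 crosses inherit the same marker chromosome, so a defect requiring marker and depletion together would appear in both, be absent from the control and agree with the qPCR. Every check would pass while Cdc16 depletion alone took the blame. Can the student separate them cheaply? Actin reveals the furrow's constricted cells and Elav the neurons behind it, so β-galactosidase is dispensable. A generation takes about ten days at 25°C, leaving time to separate driver from marker if the lab has no plain ey-Gal4.

The student should start the planned crosses now, with one addition: cross the same three RNAi lines to ey-Gal4 without dpp-lacZ, and score both sets by actin and Elav. I think an interaction is less likely than not, but it is a credible risk that the present controls cannot detect. A defect in both sets supports the claim about Cdc16, while one confined to the marker stock shows dependence on that genetic background.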